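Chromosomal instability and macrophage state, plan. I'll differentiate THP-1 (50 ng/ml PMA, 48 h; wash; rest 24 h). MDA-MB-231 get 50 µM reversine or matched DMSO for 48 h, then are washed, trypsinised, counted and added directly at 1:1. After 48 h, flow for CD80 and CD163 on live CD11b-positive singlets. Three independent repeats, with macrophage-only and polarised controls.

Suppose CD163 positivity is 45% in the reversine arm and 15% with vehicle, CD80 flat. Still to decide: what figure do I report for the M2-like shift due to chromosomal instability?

I can set aside PMA, DMSO and trypsin, since both arms share them. Reversine is meant to cause missegregation by inhibiting MPS1, which takes roughly 0.5 µM. At 50 µM, about a hundred times that, it also inhibits Aurora B and other kinases. After 48 hours I'd expect failed cytokinesis and large, polyploid, arrested or dying cells, with their own stress secretions, rather than cells that keep dividing and missegregating.

Could corpses explain the CD163? Washing removes those already floating, but damaged cells will keep dying in the coculture, and engulfing them pushes macrophages towards an M2-like state. At this dose that could supply much of the shift, and gating on live macrophages doesn't remove it.

I also wonder about retained reversine reaching the macrophages. Washing and trypsinisation dilute it greatly, so I rank that lower.

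I wouldn't report any figure as due to chromosomal instability. The 30 percentage point rise, or threefold increase, is the effect of coculture with cells pretreated with 50 µM reversine. To test instability, I'd repeat at roughly 0.25 to 0.5 µM, confirm micronuclei or lagging chromosomes with preserved viability and no wholesale polyploidy, and add a second MPS1 inhibitor and a matched dead-cell control.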